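Dear colleague,

Rinse a resting mouse's abdominal cavity and you collect cells bearing CD115, a protein often taken to identify macrophages. Some apparent dendritic cells, a different immune type, bear it too. Count by that protein alone and you swell one population at the other's expense.

Worm geneticists meet something similar with the rab-3 promoter, a switch used to restrict gene silencing to neurons. In aging adults it can come on in the intestine, so a change in lifespan attributed to nerves might originate in the gut. Both labels earned their reputations before all the relevant cells and ages had been examined.

Now to your proposal.

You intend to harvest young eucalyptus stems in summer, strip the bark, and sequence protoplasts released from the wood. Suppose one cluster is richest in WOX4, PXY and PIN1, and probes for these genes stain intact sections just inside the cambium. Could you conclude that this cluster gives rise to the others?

Those genes are your CD115, and the overlooked tissue, like the worm's gut, may be ray parenchyma. Poplar rays express all three, and can outrank everything else once most initials have left with the bark. If eucalyptus behaves likewise, you would call an endpoint the source and reverse its lineage. Your probes would seem to agree, because rays cross the young xylem. Findings vary among laboratories, so treat this as a possibility to check.

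Please identify the endpoints before drawing arrows. Laser-microdissect fibers from transverse sections, pitted vessels from tangential sections, and rays from the center of tangential sections only. In poplar, three replicates of each, about 1.6 square millimeters of 16-micrometer cryosections apiece, suffice. Correlate your clusters with these whole transcriptomes, count shared upregulated genes, and accept identities where both agree. If your candidate matches rays, development should run toward it.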